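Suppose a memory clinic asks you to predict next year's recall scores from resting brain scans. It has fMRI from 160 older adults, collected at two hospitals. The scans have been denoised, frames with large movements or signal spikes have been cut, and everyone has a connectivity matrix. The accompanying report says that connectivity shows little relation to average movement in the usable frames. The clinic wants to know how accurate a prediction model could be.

Before you fit anything, ask how much of each scan survived. Picture one woman who lay still throughout and another who lost a third of her frames. Their averages can match, because the second woman's worst moments were discarded. Her connectivity may still be noisier or biased, and if forgetful people lose more frames, your model could learn that difference.

So take three numbers per person: mean displacement in retained frames, frames scrubbed, and proportion retained. Within each hospital, correlate each number with every connection. We call this QC-FC analysis. Now shuffle the numbers among people and repeat, which shows you what chance produces. You want the observed and shuffled densities to share more than 95% of their area for all three.

If any falls short, reconsider the denoising, inspect the participants, exclude extreme cases and test again. Settle this before looking at prediction accuracy.

Remember that 95% is a convention with limited evidence behind it. Passing does not establish that a behavioural prediction is unbiased, so also see whether your eventual predictions track frame loss.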